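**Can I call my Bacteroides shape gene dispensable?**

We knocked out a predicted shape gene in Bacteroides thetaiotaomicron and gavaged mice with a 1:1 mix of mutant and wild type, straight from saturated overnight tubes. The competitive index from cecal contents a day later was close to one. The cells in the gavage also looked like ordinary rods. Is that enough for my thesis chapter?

**Best answer:** Not yet. Those ordinary rods were stationary, and some mutants are misshapen only while growing. Dosing them at rest can hide even a defect well over tenfold, though nobody knows how commonly. Look at growing cells in the same medium, then run exponential and stationary competitions side by side, with both strains phase-matched and viable doses equal. Normalize each output ratio to its own plated input and compare the log indices. If both indices sit near one, the gene matters little under your conditions. Meanwhile, write that exponential-phase inocula were not tested.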